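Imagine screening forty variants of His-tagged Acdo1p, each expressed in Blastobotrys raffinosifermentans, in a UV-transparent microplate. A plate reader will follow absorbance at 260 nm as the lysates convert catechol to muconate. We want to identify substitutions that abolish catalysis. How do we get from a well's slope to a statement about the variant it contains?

Muconate accumulation raises absorbance according to Beer's law, with a coefficient of 16.8 per mM per cm. Assuming that empty-vector wells capture the background, subtracting their slope isolates product formation. Therefore:

U/mL = (net absorbance change per minute × well volume) / (16.8 × liquid path length in cm × lysate volume).

This measures surviving activity, so:

Measured activity = original activity × fraction surviving handling.

Blaming a flat trace on a substitution assumes that this fraction is substantial. For the parent enzyme, it can fall below 0.1 with cOmplete EDTA-free cocktail, is about 0.5 after a day in refrigerated lysate, and is zero after liquid nitrogen freezing. Normalising to the parent would assume equal losses among variants, and cannot recover a vanished signal.

The fraction must therefore be kept near one. Lyse fresh cells cold, near pH 7.5, without cocktail or EDTA. Read immediately at 20-25°C in 50 mM Tris-HCl, pH 7.5, with 0.5 mM catechol, including the parent as an active control. Prepare only as many lysates as you can read straight away.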